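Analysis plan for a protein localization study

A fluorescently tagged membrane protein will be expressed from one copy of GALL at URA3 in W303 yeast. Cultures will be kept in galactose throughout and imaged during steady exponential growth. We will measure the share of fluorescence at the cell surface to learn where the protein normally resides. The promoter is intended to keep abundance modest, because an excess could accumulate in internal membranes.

GALL suits this design. Its drawback arises when a gene must stay silent in raffinose, where it leaks more than full-length GAL1 and a single copy of GAL1 is the better choice. Our cultures never need an off state, so uninduced leak has no bearing on the result. What matters is GALL's roughly 50-fold lower output in galactose. We will retain GALL, subtract the autofluorescence of untagged cells in the same medium, and report the surface fraction across many cells as planned.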